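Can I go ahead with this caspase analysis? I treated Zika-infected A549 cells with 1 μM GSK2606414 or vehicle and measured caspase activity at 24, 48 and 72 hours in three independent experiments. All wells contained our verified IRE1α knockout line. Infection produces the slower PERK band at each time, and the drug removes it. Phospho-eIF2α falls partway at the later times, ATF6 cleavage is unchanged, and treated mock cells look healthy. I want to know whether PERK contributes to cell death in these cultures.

Yes, you can go ahead with the usual comparison. The concern with this drug in multiday Zika infections arises in A549 cells that express IRE1α. There it can also weaken IRE1α phosphorylation at 48 and 72 hours, so a late phenotype could belong to either sensor. Your line has no IRE1α, so that cannot explain a difference between your wells, and a phospho-IRE1α time course would add nothing.

Loss of the slower PERK band shows inhibition at every time you measured caspases. The remaining phospho-eIF2α does not contradict this, because other kinases can phosphorylate the same site. You have also checked ATF6 already.

Normalize caspase activity to cell number, and compare drug with vehicle at each time, pairing the values by experiment. Show the mock wells alongside, and report effect sizes with confidence intervals. A reproducible difference supports a contribution from PERK in this knockout background, with the ordinary caution that applies to any single inhibitor. If there is no difference, report that PERK inhibition alone did not detectably change caspase activity in these cells.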